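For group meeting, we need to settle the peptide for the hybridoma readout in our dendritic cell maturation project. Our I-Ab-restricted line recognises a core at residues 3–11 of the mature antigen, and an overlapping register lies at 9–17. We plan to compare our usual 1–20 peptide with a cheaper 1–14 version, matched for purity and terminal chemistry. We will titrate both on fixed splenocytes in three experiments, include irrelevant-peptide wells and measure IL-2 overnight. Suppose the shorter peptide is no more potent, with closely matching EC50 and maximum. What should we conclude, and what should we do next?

The 1–14 peptide keeps our whole 3–11 core, with two flanking residues before it and three after, while losing the end of the 9–17 register. We might therefore have expected it to be more potent, since none of it would be tied up presenting the wrong core. Could we be missing a practical difference? Full titrations guard against comparing only saturated responses, three experiments give us a sense of the scatter, and matched purity and termini remove the obvious synthesis differences. Irrelevant-peptide wells cover nonspecific IL-2.

For removing the second register to improve potency, however, that register would have to capture a substantial share of the long peptide in this assay. We know where it lies, but we have not measured its occupancy. Fixed splenocytes load mainly at the surface, without normal endosomal processing and H2-DM editing, so a register favoured inside a living cell might barely compete here. Serum proteases could also trim the long peptide overnight, or lost flanking contacts could offset a small gain. We cannot choose among these explanations, and matching curves would not show that the registers never compete during dendritic cell maturation.

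Does that matter for the purchase? Probably not. We need a reagent that reports presentation of the 3–11 core to our hybridoma, and the matching EC50 and maximum support exactly that. Live dendritic cells could handle the two lengths somewhat differently, but our maturation comparisons will use the same peptide in every arm, and the shorter one has one fewer register to complicate them. Binding assays or register mutants would answer a question our project does not depend on.

We should tell the group that the peptides perform equivalently on fixed splenocytes, draw no conclusion about register competition, and adopt the cheaper 1–14 for the next series without further testing.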